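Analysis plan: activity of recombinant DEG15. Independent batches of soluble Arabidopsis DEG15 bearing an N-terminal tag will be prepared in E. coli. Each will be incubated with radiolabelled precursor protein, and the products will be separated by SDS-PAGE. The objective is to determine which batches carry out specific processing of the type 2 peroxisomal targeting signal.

The obvious endpoint is maturation of the glyoxysomal malate dehydrogenase precursor. It is insufficient, because correct cleavage of that substrate has also been attributed to an unrelated protease. Moreover, this form of DEG15 reportedly cuts it without processing thiolase or citrate synthase precursors.

Our primary endpoint will therefore be mature-sized product from all three precursors, with none in matched buffer-only or inactive-enzyme reactions.

A batch that cuts only malate dehydrogenase will not be failed automatically, since the other substrates might be poorly cleavable under our conditions. It will be retested alongside non-denatured wild-type and deg15 knockout cotyledon extracts. Processing of the other precursors solely by wild-type extract will classify the batch as deficient or missing a plant factor, prompting a change of enzyme source. If wild-type extract leaves a precursor intact, or knockout extract cleaves it equally, the batch will remain unclassified and the work will transfer to complementation of knockout plants.

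Only batches meeting the primary endpoint will be released for further experiments.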